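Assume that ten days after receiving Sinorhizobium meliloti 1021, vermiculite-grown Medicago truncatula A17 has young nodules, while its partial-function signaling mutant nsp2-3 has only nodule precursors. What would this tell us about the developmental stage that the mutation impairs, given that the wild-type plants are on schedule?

Every observed stage comes from a plant and a bacterium together. Thus lag(strain) = wild-type stage − mutant stage, with stages numbered in order.

Replacing 1021 with S. medicae WSM419 leaves the first term unchanged but advances the second, so nsp2-3 loses its visible early lag while retaining other defects. Neither a punctual wild type nor one lag value can therefore identify the impaired stage.

Measure both values. Inoculate both genotypes with each strain separately, compare stages on days 4, 10 and 18, and report the lag by strain.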